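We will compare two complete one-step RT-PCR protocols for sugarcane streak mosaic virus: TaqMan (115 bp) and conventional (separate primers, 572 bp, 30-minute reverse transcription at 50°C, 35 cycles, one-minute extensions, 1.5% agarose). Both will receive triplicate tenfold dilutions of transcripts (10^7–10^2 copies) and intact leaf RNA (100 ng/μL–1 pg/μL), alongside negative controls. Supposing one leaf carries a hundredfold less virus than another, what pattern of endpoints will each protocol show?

An endpoint is reached when the number of amplifiable targets falls below a protocol's detection limit. A leaf with a hundredfold less virus per unit of RNA therefore needs a hundredfold more RNA to reach that limit, whichever protocol is used. As rough estimates, TaqMan should detect 10 to 100 copies, whereas a visible 572 bp band after 35 cycles may need 10^3 to 10^4, allowing for imperfect reverse transcription and amplification.

The longer target could suffer disproportionately from RNA breakage or incomplete copying. However, the RNA is intact, and 30 minutes of reverse transcription and one-minute extensions are ample for 572 bases. A difference approaching tenfold between leaves would be needed to shift an endpoint consistently, and nothing here suggests one.

The dilution range could also end before detection does. If a heavily infected leaf holds roughly 100 copies per picogram, TaqMan will still be positive at 1 pg/μL. That limits the visible separation between endpoints without changing the underlying relationship, and such a result should be reported as at or below the lowest concentration tested.

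The expected pattern is thus an endpoint two tenfold steps earlier for the poorer leaf in both protocols, with TaqMan probably reaching one to two steps further than the gel on either leaf. For illustration, if the richer leaf ends at 1 pg/μL by TaqMan and 100 pg/μL conventionally, the poorer will end near 100 pg/μL and 10 ng/μL, with threshold cycles about 6.6 later at equal input. Transcript endpoints are independent of the leaves and should lie around 10^2 copies or below for TaqMan and 10^3 to 10^4 for the gel. A sufficiently weak leaf could be gel-negative throughout while remaining TaqMan-positive at the highest concentrations.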